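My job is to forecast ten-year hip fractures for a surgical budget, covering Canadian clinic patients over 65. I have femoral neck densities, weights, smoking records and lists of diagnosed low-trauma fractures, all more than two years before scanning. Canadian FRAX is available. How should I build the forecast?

FRAX would collapse each list into yes or no, and lumping a high-risk minority with others hides its excess. Fly anatomists meet this when male-enlarged brain regions cut across standard compartments and vanish in compartment measurements. My overlooked region is people with several fractures. Simply summing the outputs would leave the budget short.

I'll count fractures, omitting skull, neck, hands, ankles and feet, and run FRAX with density. For two or more, I'll multiply hip probability by 1.7 before summing. Major osteoporotic fracture probability needs 1.3 for those patients and for one clinical vertebral fracture, but the latter leaves hip probability alone. A lone hip fracture alters neither. Since 1.7 is imprecise, I'll also cost the forecast at 1.3 and 2.1.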